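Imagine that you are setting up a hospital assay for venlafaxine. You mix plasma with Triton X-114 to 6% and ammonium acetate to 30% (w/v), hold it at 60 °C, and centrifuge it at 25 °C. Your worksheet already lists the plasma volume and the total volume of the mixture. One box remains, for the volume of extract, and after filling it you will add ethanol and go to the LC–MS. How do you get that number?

Most of you would pour off the water and measure the rest. That assumes the surfactant is at the bottom. With 20–30% ammonium acetate, however, you may find water, then surfactant, then more water. Salt makes the aqueous liquid denser, which probably plays a part, but collecting the top layer would miss the extract altogether.

So hold the tube to the light and locate the viscous material. We know this pattern from a single plasma system, and you should look again whenever the recipe changes. If there are three layers, pour away the first. Next, guide a microsyringe needle through the surfactant to the very bottom and slowly draw out the third. Only now do you measure, and only after measuring do you add ethanol.

What does skipping the syringe cost? You record Vs + Vlower, the surfactant plus the lower water, in place of Vs. Your preconcentration factor comes out too small by a factor of 1 + Vlower/Vs, and you send a weaker, saltier sample to the instrument.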